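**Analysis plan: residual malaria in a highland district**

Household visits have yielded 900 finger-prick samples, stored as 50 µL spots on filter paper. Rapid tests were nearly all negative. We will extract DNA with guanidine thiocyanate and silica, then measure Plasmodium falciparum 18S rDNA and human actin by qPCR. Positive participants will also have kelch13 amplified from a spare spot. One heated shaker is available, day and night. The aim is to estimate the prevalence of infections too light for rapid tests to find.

Incubation time is the main constraint. Using the shaker overnight would raise throughput, but it can render low-density parasite DNA undetectable while improving actin. Accepting negatives on actin alone would then understate prevalence.

1. We will prepare 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Omitting the alcohol or substituting guanidine hydrochloride can abolish parasite detection, and changing the alcohol fraction or pH can weaken it with little effect on actin.
2. Spots will be shaken at 65 °C for one hour for screening, or two hours for the roughly 2 kb kelch13 product.
3. Silica binding, washing and elution will follow immediately. Spots that cannot be completed that day will remain dry until morning.
4. Every batch will contain a blank and a control spot at 2,000 parasites/mL. As a guide, the control should give Ct 29–30 for 18S and 27–28 for actin, but reference values will come from our own eluates.
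5. Negatives will count only if the batch's parasite control amplifies. Otherwise they will be recorded as unresolved and re-extracted, regardless of actin. A positive blank will also trigger a repeat. Prevalence will be the proportion positive among valid results.
6. Any amendment will first be compared with the short incubation, on at least three low-density spots per condition in duplicate reactions. Relative recovery will be estimated from parasite values as 2^(reference Ct − new Ct), assuming efficient amplification, so a three-cycle delay means about one eighth as much DNA. We will then confirm the amendment in the final assay, since 18S may not predict kelch13.

Support for this procedure comes from cultured parasites in a single laboratory, and neither the cause nor the onset of the loss is known. We will verify it on known weakly positive field spots before screening begins.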